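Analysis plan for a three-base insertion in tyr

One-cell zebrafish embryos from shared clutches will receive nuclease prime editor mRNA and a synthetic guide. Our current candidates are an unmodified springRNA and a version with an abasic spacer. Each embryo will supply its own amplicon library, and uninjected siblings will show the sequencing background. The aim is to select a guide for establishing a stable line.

A quick ranking by the correct share of edited reads could declare the abasic guide the winner even if it makes no additional correct alleles. Blocking scaffold read-through reduces faulty products, but the accompanying gain in exact insertions familiar from human cells is not evident in embryos.

We will therefore add a third candidate, a pegRNA with a homology arm of about 13 nt. We expect it to outperform both springRNAs severalfold, probably because the arm aligns the second junction.

For about ten embryos per guide, reads will be classified as exact, imprecise insertion, indel only or unedited. The primary endpoint will be yield, defined per embryo as the exact count divided by the sum of all four classes. Precision, which omits unedited reads from that sum, will be descriptive only. Scaffold-containing reads will count as imprecise and will never enter projections of exact alleles.

Yield will determine the guide and the number of fish raised. Groups this small cannot rule out a modest spacer benefit. Inheritance will be assessed separately by sequencing progeny.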